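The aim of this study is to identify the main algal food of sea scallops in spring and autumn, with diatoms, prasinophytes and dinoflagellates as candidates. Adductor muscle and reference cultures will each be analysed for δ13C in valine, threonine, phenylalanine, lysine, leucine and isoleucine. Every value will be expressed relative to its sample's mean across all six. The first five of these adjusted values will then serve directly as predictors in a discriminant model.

**Choice of predictors.** Source assignment can deteriorate when an amino acid is missing from the measurements, as happens to diatoms and prasinophytes in one library lacking isoleucine. That circumstance calls for testing the reduced panel. In this design, isoleucine contributes to every sample's mean. Because the six deviations total zero, its deviation equals the negative sum of the other five. The five predictors therefore preserve the complete pattern, and omitting any other single column would give the same classifications.

**Procedure.** For each culture and scallop, we will compute d(i) = δ13C(i) − m, where m is the six-amino-acid mean, and verify that the deviations add to zero within rounding. We will then set aside the isoleucine column and make no further adjustment, since subtracting a new five-value mean would erase the information it contributed. Linear discriminant analysis will be trained on the cultures, with routine leave-one-out errors reported for each pair of algal groups.

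**Decision.** We will treat this as a full-panel analysis and classify the spring and autumn scallops with the five predictors as specified.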